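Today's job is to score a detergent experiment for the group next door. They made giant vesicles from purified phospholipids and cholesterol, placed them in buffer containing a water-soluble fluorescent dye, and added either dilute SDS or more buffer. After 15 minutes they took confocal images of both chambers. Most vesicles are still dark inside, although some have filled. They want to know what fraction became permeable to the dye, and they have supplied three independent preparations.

With living yeast, I would distrust so many dark interiors, because calcium-dependent repair seems to close wounds before much dye enters, and I'd ask for a run with EGTA. These vesicles are only lipid. They have no cellular repair machinery to block, so dye entry answers the question directly.

I'll apply one threshold for inside-to-outside brightness, calculate 100 × (filled vesicles) / (all vesicles scored), and compare SDS with buffer within each preparation. If few filled, I'll report that few became permeable to this dye in 15 minutes.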